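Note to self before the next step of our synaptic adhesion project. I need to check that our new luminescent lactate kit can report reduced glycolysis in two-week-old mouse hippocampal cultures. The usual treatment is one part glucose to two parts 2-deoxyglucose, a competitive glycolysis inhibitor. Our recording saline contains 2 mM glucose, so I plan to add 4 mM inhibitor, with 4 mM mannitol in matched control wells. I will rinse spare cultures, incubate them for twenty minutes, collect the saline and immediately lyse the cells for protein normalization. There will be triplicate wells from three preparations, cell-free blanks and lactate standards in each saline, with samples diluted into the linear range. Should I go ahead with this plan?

The thing to examine is whether the one-to-two ratio carries over to your saline. Such recipes are generally used in glucose-rich media, where transport is near saturation and the ratio largely sets the competition. At 2 mM glucose, absolute concentrations could matter more. From what I know of the neuronal transporter, though, its half-saturation is around 1 to 2 mM for both sugars, so 4 mM inhibitor should still compete appreciably. Brain hexokinase also phosphorylates deoxyglucose readily, and the trapped product accumulates and impedes glycolysis further. Inhibition may be incomplete, but you only need a clear reduction.

Could low glucose leave the controls with too little lactate to measure? As a rough estimate, tens of micrograms of cell protein should release a few nanomoles in twenty minutes. In a few hundred microliters, that gives concentrations around ten micromolar, comfortably within reach of a luminescent assay. The same volume holds hundreds of nanomoles of glucose, so the controls will not run out.

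Lactate from other sources might also hide the effect. Carryover from the growth medium would be the largest, and your rinse deals with that. Any astrocytes could draw on glycogen, and some lactate will leave the cells before inhibition develops. Both could make the drop smaller, but neither is likely to erase it while control cells keep consuming glucose throughout the incubation.

That leaves a fall in signal for the wrong reason. Interference with the detection chemistry would show in the standards made in each saline, and your blanks cover background. Mannitol matches the small osmotic change. Substantial cell loss is unlikely in twenty minutes, and immediate lysis lets you normalize to the material that produced the lactate. Energy stress could alter synapses, but these are spare cultures and you are drawing no synaptic conclusion from them.

I am fairly confident that you will see clearly lower, though not zero, lactate per unit protein in all three preparations. Yes, go ahead with the plan as written.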